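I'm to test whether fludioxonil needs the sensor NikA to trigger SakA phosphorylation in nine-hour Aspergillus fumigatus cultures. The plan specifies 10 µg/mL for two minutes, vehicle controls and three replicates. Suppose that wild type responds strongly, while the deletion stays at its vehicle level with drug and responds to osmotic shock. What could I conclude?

With one component deleted and only an endpoint measured, I think of masking, as when the protein Alix loses one contact with its partner but still binds through a second. Masking needs another working route to keep the signal alive. In older mycelium treated for longer, this dose, about 100 times the growth-inhibiting concentration, does partly bypass NikA and make it look less important.

But in the supposed result no response survives, so no bypass is contributing detectably. Osmotic shock shows that the mutant's pathway can still fire. I'd run the comparison as planned and conclude that, in these cultures, at this dose and time, the response requires NikA.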